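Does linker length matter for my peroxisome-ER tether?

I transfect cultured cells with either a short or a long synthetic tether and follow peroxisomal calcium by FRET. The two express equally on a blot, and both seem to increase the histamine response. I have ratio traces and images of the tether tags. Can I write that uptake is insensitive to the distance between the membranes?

**Best answer**

Your cells still contain ACBD5, the native peroxisome-ER tether. With those contacts in place, two constructs can both boost uptake even if only one could restore it when they are lost. Your blot also cannot show where the protein went. Swapping linkers can leave more tether off peroxisomes, or gather peroxisomes beside the nucleus, where the ER may behave differently.

Here is what I would run.

1. Test both tethers and a non-bridging control under both control and ACBD5 siRNA. This is the most important change. Add siRNA three days before imaging, and tether and sensor plasmids one day before.
2. Blot for ACBD5 and film peroxisomes at 50 ms per frame. Detached ones should move faster. Film before adding histamine, since it slows them.
3. Score each cell for the share of tether on peroxisomes and their distance from the nucleus. Match cells on peroxisomal tether signal, keeping the range both constructs cover.
4. Apply 100 µM histamine without external calcium, wait for recovery, then supply 1 mM calcium. Knockdown should blunt the first response, from ER release, and mostly preserve the second, from entry across the plasma membrane.
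5. Show the starting ratio, the peak and their difference, because tethers can depress the resting value. Do the same with a cytosolic sensor.
6. Test the tether-by-knockdown interaction, counting each independent transfection once. One significant rescue beside one nonsignificant rescue does not establish a difference. See whether the effect survives at similar targeting and position.
7. Credit distance only if electron microscopy finds different gaps while targeting, position, contact extent and cytosolic signals are alike. Otherwise, call it a construct effect.

Pilot this first, because the evidence is slim and the matching is an unvalidated precaution. No best gap is established, and linker stiffness or channel exclusion could also contribute.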